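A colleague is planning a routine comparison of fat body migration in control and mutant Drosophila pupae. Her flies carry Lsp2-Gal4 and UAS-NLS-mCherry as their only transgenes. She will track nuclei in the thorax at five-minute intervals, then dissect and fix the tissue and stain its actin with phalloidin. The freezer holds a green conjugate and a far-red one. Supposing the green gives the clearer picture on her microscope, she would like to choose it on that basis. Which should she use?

**Review.** Choosing by clarity is sound here. It becomes a problem when an actin probe is present in living cells whose behaviour is being measured. In pupal fat body, GMA-GFP and Utrophin-GFP can give excellent images and still change migration speed. An experiment that needed live actin and speeds together would therefore call for LifeAct-GFP, compared with reporter-free cells unless that line had already been checked.

Her cells meet an actin probe only after they are fixed. All of their movement will have been recorded by then, using a nuclear marker, so neither conjugate can influence the speeds. The actin she stains will also have formed without a reporter bound to it. She has no need for another cross or an extra control group to test the label.

The ordinary precautions are enough. She should keep the body region and frame interval the same for both genotypes, correct or discard faulty tracks, and treat each pupa as one replicate. She should use the green phalloidin and proceed as planned.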